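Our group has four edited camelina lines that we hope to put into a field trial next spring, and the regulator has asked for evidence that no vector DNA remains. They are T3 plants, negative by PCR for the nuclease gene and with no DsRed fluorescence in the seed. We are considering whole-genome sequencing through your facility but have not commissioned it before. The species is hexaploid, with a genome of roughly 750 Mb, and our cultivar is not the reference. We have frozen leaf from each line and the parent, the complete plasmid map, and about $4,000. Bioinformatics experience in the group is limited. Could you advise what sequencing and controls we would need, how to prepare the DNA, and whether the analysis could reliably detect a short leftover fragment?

We recommend PCR-free Illumina sequencing with paired 150 bp reads at about 50-fold coverage, roughly 40 Gb per sample. This should fit your budget, but get a quote including analysis and agree the plan with your regulator first.

1. Sequence all four lines and the parent, which identifies native sequences resembling the vector. Ideally, sample the plants supplying the trial seed.
2. Include parent DNA spiked with plasmid at one copy per genome, prepared separately, as a positive control.
3. Extract with a plant column kit or CTAB plus RNase. Aim for 1 to 2 µg of intact DNA, at least 20 ng/µL by Qubit, with A260/280 near 1.8. Work away from plasmids and PCR products, the main sources of false positives.
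4. Have all reads searched against the entire plasmid, including backbone, by alignment and k-mer matching. This needs no cultivar reference. Check hits for plant DNA junctions and confirm them by PCR and Sanger sequencing.
5. Assemble the target sites in all three subgenomes, since fragments often land at cuts.

Fragments of about 50 bp or more should be reliably detectable, and k-mers can reach roughly 20 to 30 bp. Shorter ones resemble chance matches. Request simulated insertions so that your submission states a measured detection limit.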